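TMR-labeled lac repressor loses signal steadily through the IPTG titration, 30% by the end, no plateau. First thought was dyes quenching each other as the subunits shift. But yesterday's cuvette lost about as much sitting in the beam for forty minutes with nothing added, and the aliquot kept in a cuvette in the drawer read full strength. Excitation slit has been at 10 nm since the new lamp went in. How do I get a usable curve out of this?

Cut the light exposure, because this is almost certainly photobleaching. The beam alone reproduced the loss, and the drawer control argues against sticking or protein decay.

1. Narrow the excitation slit to about 2 nm, and recover signal by opening the emission slit to 10 nm or more. Exciting at 540 nm and reading at 580 nm should keep scatter manageable.
2. Close the shutter between points. Mix each addition, wait a minute or two in the dark, then read for one or two seconds without scanning.
3. Run a mock titration with buffer on fresh protein. Aim for under 2% loss after correcting for dilution, adding a neutral density filter if needed.
4. Titrate another fresh sample from about 0.1 to 100 µM IPTG, since the Kd is usually in the low micromolar range. Keep added volume below 5% and divide by the matching mock readings.

If bleaching persists, use a separate aliquot for each concentration and read it once. I wouldn't rescue the old curve, since the artifact is as large as the change.

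Before the full run, compare fresh samples with and without 1 mM IPTG, because your label may not report binding at all. If they match, move the label or follow tryptophan fluorescence in unlabeled repressor, exciting near 290 nm and watching for the blue shift on binding.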